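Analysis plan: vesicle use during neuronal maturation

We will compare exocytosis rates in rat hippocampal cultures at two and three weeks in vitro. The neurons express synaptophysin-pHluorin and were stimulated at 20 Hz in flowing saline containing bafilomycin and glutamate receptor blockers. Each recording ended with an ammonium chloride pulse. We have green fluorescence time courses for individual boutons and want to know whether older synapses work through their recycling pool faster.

We will use the standard analysis. For each bouton, we will subtract the resting signal and normalize to the plateau reached during stimulation. We will fit the rise with F(t) = 1 − exp(−kt), inspect the residuals, and report rates by time window if one exponential fits poorly. The ammonium chloride response will give the total pool. Ages will be compared using independent cultures as replicates.

We considered whether fluorescence could undercount fusion. That happens when the readout is the loss of FM4-64, which can remain on the membrane until retrieval despite perfusion. Such recordings call for a β-cyclodextrin scavenger during stimulation. Because labs report mixed results, they also need a local check against a faster-dissociating dye.

Our reporter, however, is part of a vesicle protein and brightens when fusion neutralizes the lumen. Bafilomycin prevents reacidification, so retrieved vesicles stay bright. Each vesicle's first fusion is therefore counted without any dye having to leave the membrane. No scavenger or dye comparison is needed, and we will fit the recordings as collected.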